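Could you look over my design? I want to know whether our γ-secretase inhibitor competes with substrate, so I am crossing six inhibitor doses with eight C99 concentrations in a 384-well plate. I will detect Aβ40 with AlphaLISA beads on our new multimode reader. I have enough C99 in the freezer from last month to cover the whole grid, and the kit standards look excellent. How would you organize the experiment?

Organize it around a new C99 purification, and start the entire grid the moment that protein is neutralized and quantified. AlphaLISA also reports bead proximity, so an aggregate holding both beads can give excess signal. This is the suspected reason why frozen C99, particularly after a week, can give erratic low-substrate readings despite good activity at saturation. Your conclusion about competition depends on those readings, and inhibition makes product scarcer still. Kit standards cannot expose the problem.

Make extra volume of the low-substrate reactions, with and without inhibitor, and prepare twofold dilution series. Aim for less than 5 nM C99, with the same amount in the standards. If Aβ falls below your kit's linear range, dilute less and match the higher C99. Read without delay.

Multiply each result by its dilution factor, and use only a range where the answers agree within replicate error. If none exists, remake the substrate. Then fit v = Vmax[S]/(Km + [S]) at each dose and compare the apparent constants.

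The storage effect is not well quantified, so test last month's stock this way if you hope to use it.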